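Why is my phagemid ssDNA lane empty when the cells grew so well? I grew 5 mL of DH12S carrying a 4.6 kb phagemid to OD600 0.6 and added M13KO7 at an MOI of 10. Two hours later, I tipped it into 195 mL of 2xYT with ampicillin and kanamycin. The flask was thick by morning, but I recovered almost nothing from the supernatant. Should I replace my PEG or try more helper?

The telling detail is that you infected only 5 mL and then diluted it fortyfold. With DH12S and M13KO7, the harvest reflects how many cells you infected to begin with, and dilution can make it undetectable. Production may fade as cells divide, although that explanation is unproven. Growth in kanamycin shows resistance, which does not guarantee secretion. Your MOI was already ample.

Next time, let all 200 mL reach OD600 0.6 in a 2 L baffled flask before adding helper. Going in at 0.05–0.1 would cut your return several-fold. Use about 3 × 10¹¹ pfu, which is an MOI of 3. Keep the flask still for half an hour at 37 °C, shake it for an hour and a half, and add kanamycin to 75 µg/mL. Continue overnight with no fresh medium.

Not everyone sees this effect, so run your old procedure alongside. Precipitate 1 mL of each supernatant with your current PEG, digest with proteinase K and SDS, and run a 0.7% gel. A strong band from the undiluted flask would also clear your PEG of blame.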